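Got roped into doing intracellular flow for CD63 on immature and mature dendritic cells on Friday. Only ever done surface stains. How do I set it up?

It's your usual surface stain followed by fixation, permeabilisation and a second stain. I'd use a saponin-based kit such as BD Cytofix/Cytoperm. The main thing to remember is that saponin is reversible, so it must be in both the intracellular antibody mix and the washes.

Harvest gently with cold PBS and 2 mM EDTA, and use 200,000 to 500,000 cells per sample. Stain with a fixable viability dye in protein-free PBS for 15 to 20 minutes, wash, and Fc block for 10 minutes. Add your surface panel for 20 to 30 minutes at 4°C, for example CD11c, MHC II and CD86 (plus CD83 for human cells) to confirm maturation.

Wash, fix for 20 minutes at 4°C, then wash twice in perm buffer. Without a kit, use 4% PFA for 15 minutes at room temperature, then 0.1% saponin and 0.5% BSA in PBS. Add directly conjugated anti-CD63 in 50 to 100 µL of perm buffer for 30 minutes in the dark. Wash twice in perm buffer and resuspend in ordinary FACS buffer. Fixed cells pellet loosely, so spin at 600 to 800 g for 5 minutes.

This measures total CD63, because the antibody also reaches the surface pool. Most sits in late endosomes and lysosomes, but maturation can redistribute it, so run a parallel surface-only stain. For the internal pool alone, saturate the surface with unlabelled antibody of the same clone before fixing.

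Bring single-stain compensation controls, plus unstained cells and a CD63 fluorescence-minus-one control for each maturation state, all fixed and permeabilised alike, since their autofluorescence can differ. Expect scatter to shift after fixation. Gate on live single DCs and compare background-subtracted median fluorescence, as nearly all should be positive.

If you can spare cells before Friday, try the recommended antibody amount and three twofold dilutions, because CD63 can be very bright. Should Friday overrun, fixed, washed cells will keep overnight in FACS buffer at 4°C.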